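Cells use the same equipment for many tasks, so disabling one task often disables another, and the first gets blamed for everything.

A bacterium stripped of a gene for the iron-capturing molecule pyoverdine may stop inhibiting competitors. Yet pyoverdine can be almost harmless to them, with the real inhibitor lost alongside it, possibly because their production overlaps.

Immune cells depleted of the trafficking protein Sec22b display antigens poorly, apparently for want of one supply line. They can also lose compartments holding an enzyme that prepares those antigens, which may explain some of the defect.

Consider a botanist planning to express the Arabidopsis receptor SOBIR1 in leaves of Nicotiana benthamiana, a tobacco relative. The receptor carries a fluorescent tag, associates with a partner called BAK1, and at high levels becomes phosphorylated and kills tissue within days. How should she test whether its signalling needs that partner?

Silencing BAK1 would be her version of those removals, and the unintended loss would be SOBIR1 itself. Although disabling the receptor's own kinase increases its abundance, silencing its partner decreases it, for uncertain reasons. Surviving tissue could thus exaggerate BAK1's role in passing the signal.

She should also use unsilenced plants, adding the defective BAK1 variants D416N or C408Y to compete with the native protein. After about 40 hours, she should capture SOBIR1 from equal amounts of total protein and confirm comparable recovery. The evidence to seek is less tissue death, and less phosphate per unit of receptor, than when normal BAK1 is added.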